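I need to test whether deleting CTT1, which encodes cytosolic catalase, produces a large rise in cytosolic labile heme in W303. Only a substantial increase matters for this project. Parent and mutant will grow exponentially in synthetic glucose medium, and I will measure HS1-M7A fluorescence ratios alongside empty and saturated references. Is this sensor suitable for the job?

W303 has functional Hap1, so M7A may start nearly empty, well below the 20-60% familiar from S288C. That would be a problem if I were looking for a decrease, and I would then calibrate HS1 as a possible replacement. But I only want a large increase, and a low baseline leaves plenty of room for one. I will convert the eGFP/mKATE2 ratios to occupancy, (R − R_empty)/(R_full − R_empty), and compare mutant with parent on separate days. I am going ahead with M7A.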